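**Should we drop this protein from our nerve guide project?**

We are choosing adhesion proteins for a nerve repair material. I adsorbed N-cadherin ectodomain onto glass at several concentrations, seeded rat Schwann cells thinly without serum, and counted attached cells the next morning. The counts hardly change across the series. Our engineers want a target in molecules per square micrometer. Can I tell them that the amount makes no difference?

Counts like these arise from attachment to your coating plus attachment to everything else on the glass. Even thinly seeded cells without serum appear to lay down their own proteins overnight. If that background holds most of them, an active coating can give a flat curve.

To get your engineers a number, make N-cadherin the only foothold:

1. Obtain glass with hexagonal arrays of roughly 5 nm gold dots, at spacings from 30 to 140 nm, verified by electron microscopy.
2. Cover the exposed glass with polyethylene glycol (PEG) silane. This matters most, because it suppresses the background.
3. Put thiol-nitrilotriacetic acid on the gold and charge it with nickel.
4. Bind ectodomain, His-tagged at its membrane-proximal end, at 1 µg/mL in PBS overnight at 4°C. Give it five 15-minute washes before seeding.
5. Plot counts against 1.155 × 10⁶/d² molecules/µm², where d is spacing in nanometers, assuming one molecule per dot.

Reports of this masking are mixed, so see whether your Schwann cells stick to uncoated glass. Trust the new curve only if PEG-only glass stays essentially empty.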